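Anyone running a binding sensor tends to assume that lost signal means intact ligand coming off. With certain densely packed enzymes, though, neighbours probably team up and cleave it. The escaping products get booked as dissociation, and the affinity looks too weak.

People studying non-infectious virus-like particles make a similar entry in their books. They count pelleted shell protein as particles, yet a mutant that can't assemble may still fill the pellet, probably on shed membrane. The mechanisms differ, but in both a second contribution hides inside the total.

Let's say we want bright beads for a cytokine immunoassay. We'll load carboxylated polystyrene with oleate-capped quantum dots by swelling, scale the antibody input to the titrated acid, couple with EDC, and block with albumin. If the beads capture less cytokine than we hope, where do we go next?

Which of our numbers is a total? The titration. We've booked all its acid as attachment sites, although the oleate apparently adds groups open only to protons. So we overrate the beads, and may discard a perfectly good antibody.

Would dot-free beads give us the right number? No, because these dots happen to crowd the surface, probably occupying carboxyls. You can be left with a third of the sites and a larger titration value.

Before changing antibodies, put a cleavable reporter on 5 mg of the loaded beads. Use EDC/sulfo-NHS and saturating N-APPA, wash, then cleave with 4 mM TCEP for 45 minutes. Remove the beads, which scatter and absorb light, and read the pooled supernatants at 343 nm. That gives you a ceiling, under which you optimise antibody input in its own series.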